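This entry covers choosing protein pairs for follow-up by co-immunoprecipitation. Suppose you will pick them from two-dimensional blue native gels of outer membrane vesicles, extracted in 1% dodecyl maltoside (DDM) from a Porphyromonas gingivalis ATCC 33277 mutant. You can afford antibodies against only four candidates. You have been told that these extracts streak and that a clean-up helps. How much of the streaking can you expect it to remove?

Wash the extract once before choosing any pairs. Expect considerably better resolution, though no particular percentage or completely clean lane can be promised. Without washing, most proteins are unresolved and a major complex could miss your shortlist.

1. Dilute the chilled extract roughly tenfold in native sample buffer with 0.5% DDM. The detergent keeps membrane proteins soluble.
2. Spin it back to its starting volume on a 100 kDa ultrafilter, cold, at around 3,000 × g. This exchanges the solution while retaining large complexes. A further wash in 0.1% DDM works but has no demonstrated advantage.
3. Assay protein again and look for your candidates in the filtrate, since losses could distort the shortlist.
4. Immediately before loading, add 0.5 µl of 5% Coomassie G-250 per 20 µl to give the complexes charge.
5. Load equal protein from washed and untreated samples to see how much streaking remains. If both streak, a glycerol gradient followed by pelleting the fractions is worth trying, although rescue is uncertain.

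Order antibodies only for pairs whose distinct spots align in the second dimension.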